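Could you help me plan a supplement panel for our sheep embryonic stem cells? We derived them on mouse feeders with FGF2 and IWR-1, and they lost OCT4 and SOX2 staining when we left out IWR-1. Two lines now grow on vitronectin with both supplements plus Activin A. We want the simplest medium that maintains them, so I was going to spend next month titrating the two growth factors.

Put IWR-1 in the panel too, because you established its necessity with feeders present. Primed cattle cells also need it on mouse feeders, yet retain OCT4 and SOX2 without it for at least four passages on vitronectin with FGF2 and Activin A, unless WNT is deliberately activated. The feeders probably supply the signal it opposes. Findings differ among laboratories, and sheep may differ from cattle, so your own lines must decide.

Hold the growth factors constant and divide each line among four media: no added compound, 2.5 µM IWR-1, 3 µM CHIR99021 to activate WNT, and the two together. These are bovine doses, so treat them as starting points. Repeat withdrawal on feeders in parallel. Compare growth and both stains after four to five passages.

If the untreated cells stay positive, while CHIR99021 removes the markers and IWR-1 prevents that loss, the cells remain sensitive but meet too little WNT to disturb them. If untreated cells turn negative, retain the inhibitor and look for leftover feeders or endogenous WNT. Permanent omission also requires extended passaging, karyotyping and differentiation tests.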